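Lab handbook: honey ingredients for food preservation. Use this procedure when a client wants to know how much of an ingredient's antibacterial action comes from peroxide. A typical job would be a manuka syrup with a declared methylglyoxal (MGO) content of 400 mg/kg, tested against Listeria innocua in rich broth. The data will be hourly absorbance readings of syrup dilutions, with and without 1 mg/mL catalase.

1. Match every dilution with reagent MGO, here 4 mg/L per 1% w/v syrup. Catalase at this dose usually shortens reagent MGO's delay in broth cultures, so the syrup comparison alone could exaggerate peroxide activity. Check for the effect in Listeria, as it may vary between organisms.

2. Replicate both series with and without catalase. Add untreated, sugar-only and catalase-only controls, which provide baselines but cannot reveal MGO rescue.

3. Compare times to 10% of maximal absorbance at doses that delay growth without preventing it. Final density can hide a delay.

4. Record the hours catalase removes from the syrup delay as the upper estimate for peroxide. Rescue within honey products is not established, but could be part of this figure.

5. If the MGO delay shortens beyond replicate scatter, subtract that shortening for a lower estimate, stopping at zero. Otherwise, subtract nothing. The correction is unvalidated, assuming additive delays and equivalent reagent and syrup MGO.

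6. Send the client the range, its assumptions and any MGO rescue, so that they can see how much depends on the correction.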